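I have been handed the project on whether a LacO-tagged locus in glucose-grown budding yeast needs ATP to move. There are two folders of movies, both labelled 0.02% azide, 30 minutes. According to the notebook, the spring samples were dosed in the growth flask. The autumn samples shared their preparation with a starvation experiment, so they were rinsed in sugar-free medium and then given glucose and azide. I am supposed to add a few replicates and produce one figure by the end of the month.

The autumn cells were washed before they met the azide, so I have two treatments under one label. I might have guessed that washing adds stress, but it weakens the effect. Direct addition can cut chromatin diffusion by about four fifths, against about a third after washing. A pooled average would mostly reflect how many movies each folder holds.

The likely reason is that direct addition acidifies the cytosol more. Washed, azide-treated cells resemble starved cells in ATP and pH, yet slow only modestly, so I cannot read slowing as a measure of ATP loss.

First, I will keep the folders separate and run both deliveries side by side from one log-phase culture. One portion gets 0.02% azide directly. Another gets five sugar-free washes, with spins of one to two minutes, then 2% glucose medium with 0.02% azide. I will measure at 30 minutes, and fix the washed protocol for later work because it matches starvation's ATP drop.

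Second, I will include untreated, starved and washed-then-refed cells, with every medium at pH 5.8.

Third, I will compare conditions by luciferase ATP, calibrated pHluorin and cell volume, since dose alone tells me too little.

Fourth, I will image every 0.5 seconds for a minute. K is the slope of the ensemble mean square displacement over the first ten lags, and slowing is 1 − K(treated)/K(untreated).

Finally, I will titrate potassium sorbate to each measured cytosolic pH. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9. I will test shrinkage with 0.4–0.8 M NaCl, which barely changes ATP or pH. If a matched control slows the locus equally, I do not need ATP loss to explain it.

The pH explanation is correlative, and the expected sizes rest on very few probes. My paired run will show what holds for this locus.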